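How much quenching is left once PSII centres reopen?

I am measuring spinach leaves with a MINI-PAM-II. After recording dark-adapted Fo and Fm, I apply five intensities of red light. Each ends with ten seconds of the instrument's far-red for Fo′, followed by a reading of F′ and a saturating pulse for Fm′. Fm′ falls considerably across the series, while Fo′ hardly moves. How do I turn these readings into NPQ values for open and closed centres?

Most people would start by comparing Fo directly with Fo′. However, built-in far-red can brighten the measuring light, inflating Fo′. The true drop is so small that a 2% inflation can hide a quarter or more of open-centre NPQ.

Toggle far-red on an inert fluorescent standard at your settings and calculate g = signal on / signal off. A leaf won't do, because far-red changes its centre closure. Check a non-fluorescent blank for additive offsets too.

Divide every reading taken under far-red by g. Then subtract photosystem I fluorescence from all readings, trying values around 30% of Fo if you cannot measure it. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

Finally, regress Fm/F′ − 1 on NPQclosed for each leaf, using only points with the actinic light off and centres reopened. The slope should match your NPQopen/NPQclosed. Because F′ is read less than a second before Fm′, relaxation cannot explain a slope below one.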